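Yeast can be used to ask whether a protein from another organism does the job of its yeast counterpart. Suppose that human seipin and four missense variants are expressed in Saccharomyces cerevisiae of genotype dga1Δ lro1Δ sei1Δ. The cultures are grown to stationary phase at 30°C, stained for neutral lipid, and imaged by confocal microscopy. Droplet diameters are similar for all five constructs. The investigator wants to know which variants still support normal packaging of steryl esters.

These images cannot show that the variants work. The host makes no triacylglycerol, and at 30°C its droplets are so sparse and small that even complete loss of seipin looks mild. An inactive variant could pass as functional. The remedy is to grow the cells at 37°C for 24 hours, which raises steryl ester content and droplet number and makes seipin failure conspicuous.

1. Prepare at least three biological replicates of each construct, the dga1Δ lro1Δ parent, and the seipin deletion carrying empty vector.
2. Dilute overnight precultures to OD600 0.1 in inositol-free synthetic medium with 2% glucose, maintaining plasmid selection.
3. **Shake at 37°C and 200 rpm for 24 hours**, keeping a matching set at 30°C. Several days of growth are unnecessary. Verify that all strains reach stationary phase and remain viable.
4. Stain with 1 µg/mL BODIPY 493/503 and acquire whole-cell confocal stacks, ideally at super-resolution.
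5. Threshold maximum projections and split touching droplets by watershed. Retain objects of circularity 0.8–1.0, taking the fitted ellipse's major axis as the diameter. Examine rejected objects for clusters.
6. Size about 1,500 droplets per genotype, and count droplets in at least 100 cells, including those with none.
7. Bin diameters at 0.05 µm and compare Gaussian and log-normal fits by Akaike's information criterion. Parental sizes are roughly Gaussian. Seipin failure adds both tiny and supersized droplets, which can leave the mean unchanged.

Accept a rescue only if warming gives the parent more droplets and the empty-vector deletion is plainly abnormal.

The gain in sensitivity is established for yeast seipin complex mutants, so check that unmodified human seipin rescues under these conditions. Heat also alters membrane lipids and may destabilize a variant. For confirmation without warming, use a seipin-deleted host lacking all four neutral lipid acyltransferases and carrying galactose-inducible ARE1. Grow it in raffinose, add 2% galactose, and compare the constructs for early droplet appearance and for morphology at 24 hours.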